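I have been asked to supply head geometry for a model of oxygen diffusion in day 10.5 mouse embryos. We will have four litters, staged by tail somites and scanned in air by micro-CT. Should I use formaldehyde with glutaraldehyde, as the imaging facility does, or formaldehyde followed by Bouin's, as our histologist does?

The model needs living distances, and I will be supplying preserved ones. Soft material can move while chemicals are setting it. I remember that formaldehyde clumps isolated nerve terminals, probably by continuing to link them, so that they measure too large. With embryos the known error goes the other way. A shrunken head would shorten every diffusion path, and I could conclude that its centre gets more oxygen than it does.

Bouin's can take away 26–27% of linear size, so a stock allowance of 10–20% would fall short. I would have to divide by about 0.735. The glutaraldehyde mixtures lose only 2–8%, so I will go with the facility.

Shape needs its own decision, because 1% glutaraldehyde holds size best yet can distort most in air, possibly through sagging. I will use 4% formaldehyde with 5% glutaraldehyde overnight, then an hour in iodinated contrast. Since other labs' findings are mixed, I will photograph submerged embryos fresh, fixed and after scanning, derive my own divisor, and compare each head's shape with its fresh landmarks.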